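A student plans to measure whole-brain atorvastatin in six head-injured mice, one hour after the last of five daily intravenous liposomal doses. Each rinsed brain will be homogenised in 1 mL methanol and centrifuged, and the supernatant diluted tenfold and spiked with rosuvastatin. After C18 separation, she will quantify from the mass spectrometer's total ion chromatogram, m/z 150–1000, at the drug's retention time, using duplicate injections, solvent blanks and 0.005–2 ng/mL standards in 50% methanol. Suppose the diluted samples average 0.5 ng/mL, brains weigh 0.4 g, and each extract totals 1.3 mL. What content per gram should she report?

The arithmetic is simple. Undoing the tenfold dilution gives 5 ng/mL, so 1.3 mL of extract contains 6.5 ng, or about 16 ng per gram of brain. That holds only if the signal read as 0.5 ng/mL comes from atorvastatin.

Methanol precipitates protein and releases the drug, but it also extracts phospholipids, lysophospholipids, fatty acids and many metabolites, along with liposomal lipid and additives from plastic tubes. A 0.4 g brain contains roughly 40 mg of lipid. If only a tenth dissolves, the diluted sample holds about 0.3 mg/mL, several hundred thousand times the supposed drug concentration. The C18 column will separate most of this from atorvastatin, but a total ion chromatogram sums everything from m/z 150 to 1000 that elutes at that moment. With comparable ionisation, only a few parts per million of the extracted material would need to co-elute to equal the drug signal, and much more is likely. Even clean standards at these concentrations would probably be lost in the full-scan background.

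Solvent blanks contain no brain and cannot expose this interference, while duplicate injections simply reproduce it. Rosuvastatin cannot correct for added signal, and because it elutes elsewhere and is added after extraction, it corrects poorly for ion suppression and not at all for recovery.

Rinsing also leaves blood inside the vessels. At roughly 10–20 μL per gram, blood carrying just 1 μg/mL of liposomal drug would supply 10–20 ng/g, enough to account for the whole result.

She should not report a content from these data, since the nominal 16 ng/g would probably be mostly background. She needs selective detection, such as the positive-ion transition m/z 559 to 440, with standards in blank brain extract, undosed injured brains as controls, and ideally deuterated atorvastatin added before homogenisation. Perfusion or a residual-blood correction is also needed to attribute the drug to brain tissue.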